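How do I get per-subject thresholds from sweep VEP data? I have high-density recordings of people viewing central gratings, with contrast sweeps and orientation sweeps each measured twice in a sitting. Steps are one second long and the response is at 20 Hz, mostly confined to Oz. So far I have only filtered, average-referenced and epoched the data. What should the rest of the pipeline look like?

Re-reference to the mean of Oz, O1, O2, POz and Iz. Your present reference leaves most of the shared activity at the back of the head in place and can spread distant artifacts into it. With such a focal response, the noise a local reference cancels can outweigh the signal it takes away. Expect smaller amplitudes, and judge the result by z-scores and repeatability.

Here is the full order of operations.

1. Fix bad electrodes beforehand, as each cluster member supplies a fifth of the reference. Use your current maps to double-check that the peak is tight and near Oz.

2. Subtract the cluster mean from all channels at every sample. Leave Oz in the cluster. You get 0.8 × (Oz − average of the other four), essentially a Laplacian with a harmless scale factor.

3. Average over trials for each step before running the FFT, then extract the 20 Hz amplitude.

4. Set z = (amplitude − mean(noise)) / SD(noise), where noise comprises the second through seventh bins on each side.

5. Pick one channel per subject and condition, using the top mean z in the easier half of the sweep. Don't make a region average of the five waveforms, or you'll get a flat line.

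6. Scan from easy to hard. Your threshold is the final nonsignificant step for which three or more of the four steps just before it have z > 2.33.

7. Run your average-referenced version too. Separately for contrast and orientation, compare z, missing thresholds and ICC(3,1) across repeats, with a subject-level bootstrap on the differences.

That last check matters because support so far is limited to healthy adults within a session. Diffuse or one-sided responses, or noise that is mostly unique to each electrode, may leave you no better off. Also, repeatable EEG thresholds can track behavioral ones poorly, so test that separately.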